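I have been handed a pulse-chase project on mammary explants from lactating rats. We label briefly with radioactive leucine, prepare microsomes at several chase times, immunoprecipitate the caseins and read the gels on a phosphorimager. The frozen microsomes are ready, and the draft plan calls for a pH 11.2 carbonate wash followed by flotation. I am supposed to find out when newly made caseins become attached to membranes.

The phosphorimager will count any labelled casein left in a vesicle, attached or not, so everything depends on emptying the lumen. Carbonate does that incompletely in casein-filled organelles, even with saponin, DTT and 1 M KCl. Some residue floats, and I could end up plotting leftover cargo as binding. I need to dissociate the micelles while permeabilising the vesicles.

I will handle every time point at 4°C with protease inhibitors.

1. I will dilute 100 µg of microsomal protein five- to tenfold to 250 µl in 25 mM HEPES-KOH pH 7.4, 150 mM NaCl, 20 mM EDTA, 5 mM DTT, 0.3% (v/v) Tween 20 and 0.1% (w/v) saponin. I must resist adding more Tween, as 1% removes some associated αs1-casein.
2. After 30 minutes, I will spin at 110,000 g for one hour and save the supernatant.
3. The pellet gets a 15-minute wash in 10 mM HEPES pH 7.4 and another spin.
4. I will resuspend it in 0.5 ml of 25 mM HEPES-KOH pH 7.4, 150 mM NaCl and 2 mM EDTA.
5. Adding 1.5 ml of 80% sucrose in that buffer gives 60%. Over this go 2 ml of 40% and 0.5 ml of 10% sucrose, since these membranes rise poorly in ordinary 5–40% gradients.
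6. After 15 hours at 35,000 g, I will take 1 ml fractions from the top. The first three hold the membranes.
7. I will immunoprecipitate from the supernatant, each fraction and the pellet, reserving portions to blot beside an unpermeabilised control.

Only qualitative rat blots favour this buffer, so I want proof of extraction at each chase time. Calnexin must float, and essentially all protein disulfide isomerase must be in the supernatant. On the blots, I expect β-casein to vanish from the gradient and some αs1-casein to float. Even then, I cannot exclude weak binding in the living cell by a casein that washes off.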